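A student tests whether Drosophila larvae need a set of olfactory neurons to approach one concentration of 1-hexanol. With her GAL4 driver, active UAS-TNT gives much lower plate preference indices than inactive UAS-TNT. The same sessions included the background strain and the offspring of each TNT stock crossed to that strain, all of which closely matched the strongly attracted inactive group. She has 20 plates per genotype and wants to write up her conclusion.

Question 1. How do low preference indices arise in such an experiment?

Answer. Each plate is scored as (O − S)/(O + S), using counts in the odor and solvent zones, so anything that weakens attraction lowers the index. Silencing necessary neurons does this. Limited evidence suggests that an active TNT stock can also do it without a driver, in which case comparison with inactive TNT overstates the neurons' role.

Question 2. Does that concern apply here?

Answer. It does not. Her active stock crossed to the background strain carries the insertion without GAL4, and those larvae responded normally at the same dose in the same sessions. She has no reason to change the concentration or repeat the plates.

Question 3. How should she proceed?

Answer. She should read the drop as an effect of silencing and run the standard two-way ANOVA on driver presence and TNT form. If post-hoc tests place the silenced group below both the driver with inactive TNT and active TNT alone, she can report that normal attraction at this concentration requires the neurons.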